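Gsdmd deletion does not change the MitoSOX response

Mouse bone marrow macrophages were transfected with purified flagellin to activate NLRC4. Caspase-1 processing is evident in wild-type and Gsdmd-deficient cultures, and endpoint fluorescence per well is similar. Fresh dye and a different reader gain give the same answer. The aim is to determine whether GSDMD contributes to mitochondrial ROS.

Suspect unequal lysis. Ruptured wild-type cells drop out of the measurement, and losing about half would cancel a twofold advantage per cell.

To correct this, test stimulated and resting cultures of each genotype with and without 5 mM glycine. GSDMD pores still function in glycine, but rupture is suppressed. Begin an hour before flagellin, and supplement the dye solution, washes and reading buffer too.

Verify protection using lactate dehydrogenase in supernatant taken before staining. Percent release equals 100 × (sample − unstimulated)/(fully lysed − unstimulated), and wild type should drop to approximately the knockout value. If it does not, reduce the flagellin or the incubation time. Evidence across triggers is sparse, so always include this check. SYTOX passes through pores and cannot replace it.

Normalize blank-corrected fluorescence to the corresponding resting wells, then test the genotype-by-glycine interaction by two-way ANOVA over independent experiments. A wild-type lead that appears with protection supports a hidden GSDMD contribution. Before accepting it, confirm similar cell counts and check images for nuclear MitoSOX.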